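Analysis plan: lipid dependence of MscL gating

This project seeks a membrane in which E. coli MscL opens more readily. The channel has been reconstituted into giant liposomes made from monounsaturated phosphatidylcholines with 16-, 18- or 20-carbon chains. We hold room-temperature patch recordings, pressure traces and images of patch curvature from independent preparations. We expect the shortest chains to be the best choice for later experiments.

Bulk thickness can be a poor guide in nanodiscs, where a scaffold fixes the area and cold-assembled, high-melting lipid may be stretched. These channels sit in fluid liposomes without a scaffold, so ordinary hydrophobic matching applies and there is no reason to switch to DSPC.

We will convert pressure p and patch curvature radius r to tension using γ = pr/2, fit open probability to a Boltzmann curve, and compare midpoints across preparations. We will adopt the lipid with the lowest midpoint, which should be the one with the shortest chains.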